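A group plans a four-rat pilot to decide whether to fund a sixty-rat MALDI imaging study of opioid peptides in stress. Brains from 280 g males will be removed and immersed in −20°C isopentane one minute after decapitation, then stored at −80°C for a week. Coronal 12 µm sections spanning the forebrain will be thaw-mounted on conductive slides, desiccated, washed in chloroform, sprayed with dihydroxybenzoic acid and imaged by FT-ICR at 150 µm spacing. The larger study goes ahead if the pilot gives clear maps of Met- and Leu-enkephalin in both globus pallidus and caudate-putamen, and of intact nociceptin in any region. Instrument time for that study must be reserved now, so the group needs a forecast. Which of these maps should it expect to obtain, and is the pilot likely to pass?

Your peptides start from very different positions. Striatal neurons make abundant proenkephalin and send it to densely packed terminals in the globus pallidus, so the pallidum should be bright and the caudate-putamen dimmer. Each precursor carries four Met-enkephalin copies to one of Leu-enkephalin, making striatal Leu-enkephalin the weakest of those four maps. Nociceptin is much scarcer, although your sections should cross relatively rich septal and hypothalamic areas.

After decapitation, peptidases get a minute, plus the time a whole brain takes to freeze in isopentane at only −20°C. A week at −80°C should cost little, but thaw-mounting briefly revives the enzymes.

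Would storage in vesicles protect your peptides at that stage? Freezing and cutting can rupture membranes, so you cannot count on it, and nothing beforehand has destroyed the peptidases. A loss that merely dims the bright pallidum could erase a map that starts near background, and a single cut removes nociceptin from the count.

That ranks the maps by risk without telling you how much is lost, or at which step. For the outcome I have to rely on what a small amount of experimental work has found. Even in brains frozen at one minute, enkephalins remain clear in the globus pallidus but nearly vanish from the caudate-putamen, and intact nociceptin goes undetected. Heating the fresh brain inactivates the enzymes, raises many intact peptide signals severalfold and makes nociceptin visible.

Expect only the two pallidal maps, and a likely failure. I would not reserve the sixty-rat time on this protocol. Run the pilot with each fresh brain placed in a conductive heat stabilizer at 95°C within one minute of decapitation, heated through and then frozen. The slight flattening and small voids are tolerable at 150 µm. Include a snap-frozen brain for comparison, and check that heating raises intact peptides while lowering their fragments.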